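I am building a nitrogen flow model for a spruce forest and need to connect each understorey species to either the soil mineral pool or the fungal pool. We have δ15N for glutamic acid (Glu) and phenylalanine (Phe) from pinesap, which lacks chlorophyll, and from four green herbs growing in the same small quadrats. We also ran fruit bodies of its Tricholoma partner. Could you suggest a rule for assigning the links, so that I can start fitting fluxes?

The usual rule sorts species by trophic position, (Glu − Phe + 8.4)/7.6 + 1, and it could wrongly connect pinesap to the mineral pool. It assumes that Phe keeps the δ15N of the food. In plants that feed on fungi, Phe can end up roughly 10–20‰ above the fungus while Glu hardly moves. That cancels the fungus's own rise in Glu, leaving a score near or below 1.

Assign the link this way instead.

1. Within each quadrat, subtract the green herbs' mean from pinesap, once for Glu and once for Phe. Use young shoots if possible, since old stalks can read higher.
2. Subtract the Tricholoma values from pinesap, again keeping the amino acids apart.
3. Draw a fungal link if both exceed the herbs by clearly more than the herbs' scatter, and Phe exceeds the fungus by more than Glu does.

Do not turn these enrichments into flux weights, because they do not measure dependence. Few plant–fungus pairs have been measured, so check the link against bulk δ13C, δ15N and nitrogen concentration, and use tracers to establish transfer.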